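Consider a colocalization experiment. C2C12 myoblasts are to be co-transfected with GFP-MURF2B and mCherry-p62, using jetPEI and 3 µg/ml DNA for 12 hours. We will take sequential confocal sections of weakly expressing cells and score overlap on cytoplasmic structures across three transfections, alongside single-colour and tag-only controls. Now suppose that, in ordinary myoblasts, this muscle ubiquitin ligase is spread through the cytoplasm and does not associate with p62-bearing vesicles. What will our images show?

The question is whether the procedure would create an association that ordinary myoblasts lack. One route is aggresome formation. An overproduced ubiquitin ligase can misfold or ubiquitinate itself, and p62 gathers such material, so both tags could end up in one deposit. Tag-only controls would not fully exclude this, because GFP alone is more soluble than many fusions. However, aggresomes generally require production to overwhelm disposal, as with strong, prolonged expression or proteasome inhibition. Here the transfection is short, no inhibitor is used, and weakly expressing cells are selected. To change the result, deposits would have to be common in those dim cells. They are more likely to be confined to occasional bright ones, where a large mass beside the nucleus is easy to recognize.

A second possibility is that polyethylenimine stresses endosomes and stimulates autophagy, increasing the number of p62 puncta. That is plausible, but it would add red structures without necessarily recruiting a ligase that has no affinity for them. Likewise, mCherry surviving in acidic compartments would add red-only spots.

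Finally, diffuse green fluorescence will share pixels with red puncta simply because it fills the cytoplasm. This is distinguishable from recruitment, which produces a green peak above the surrounding level at each punctum. Confocal sectioning limits superposition, while sequential acquisition and single-colour controls address bleed-through.

The images should therefore show diffuse cytoplasmic GFP-MURF2B and discrete mCherry-p62 puncta over some diffuse red signal, with no consistent green enrichment at the puncta. Overlap scored on those structures should be close to that of the GFP-only control, correctly indicating no specific colocalization.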